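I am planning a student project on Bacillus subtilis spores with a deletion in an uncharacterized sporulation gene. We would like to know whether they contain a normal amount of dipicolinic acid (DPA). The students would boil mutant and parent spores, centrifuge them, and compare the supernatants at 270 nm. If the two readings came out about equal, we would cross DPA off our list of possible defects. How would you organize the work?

Add an unboiled aliquot from each preparation before you cross anything off. In Clostridium difficile, mutants with almost no DPA can give high A270 from other material, so a boiled reading alone can look normal. Whether B. subtilis does this is not established, but the control costs just one aliquot.

Have the students prepare two tubes per preparation, each holding about 2 × 10^7 spores in 1 ml of buffer. One is boiled and the other is held at 37°C, both for an hour. They should pellet the spores, record both supernatant readings, and subtract the unboiled value from the boiled one.

If the unboiled readings are low and both strains show similarly large rises, conclude that this background is not concealing a defect. With any other pattern, assay the same supernatants with terbium. Mix 10 µl with 115 µl of 1 mM Tris and 150 mM NaCl, with and without 800 µM terbium chloride. Read after 15 minutes at 270 nm excitation and 545 nm emission, and let that comparison decide whether DPA stays on your list.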